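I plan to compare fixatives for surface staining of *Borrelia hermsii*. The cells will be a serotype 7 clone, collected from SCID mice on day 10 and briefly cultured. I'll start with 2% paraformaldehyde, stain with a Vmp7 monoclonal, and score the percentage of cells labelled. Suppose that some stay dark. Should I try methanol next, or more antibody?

Your score assumes that every cell still carries its ancestor's surface protein, because nothing has selected against it. But a spontaneous change needs no selection to occur, and altered descendants can accumulate beside the original type.

Here gene conversion replaces the expressed vmp gene, with or without antibodies. A switched cell would stay dark however well you fixed it, so you would underestimate staining efficiency and might reject a good protocol.

Check the cells before changing either reagent. Clonal *B. hermsii* doesn't reliably remain one serotype in SCID mice, and you should expect most day-10 cultures to be detectably mixed. The evidence is thin, and why mixing exceeds what switching rates predict is unknown. Amplify the vmp expression locus from each culture and the inoculum, digest the products completely, and look for extra bands. Inspect the sequencing traces for overlapping peaks too.

If you find mixtures, collect earlier and minimize outgrowth. Start a pilot at day 3, bearing in mind that switching is known to be undetectable then only in immunocompetent mice, and compare your fixatives on a culture that types as founder alone.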